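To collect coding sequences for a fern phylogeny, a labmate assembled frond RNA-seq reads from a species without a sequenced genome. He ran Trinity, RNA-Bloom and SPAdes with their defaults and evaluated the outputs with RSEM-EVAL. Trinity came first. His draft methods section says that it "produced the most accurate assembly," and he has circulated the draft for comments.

Calling this assembly the most accurate mistakes completeness for correctness. Even with its size penalty, RSEM-EVAL can favor assemblies full of extra copies and false joins. TransRate, which tolerates fragmentation instead, may rank them almost backward, so his choice of judge largely chose the winner. The scores agree in some labs' hands, so he should run both, with identical reads and length cutoffs, to find out. He should resolve disagreement by weighing proteins nearly spanned by individual contigs against duplicated BUSCOs, comparing candidates because real paralogs count too, and report that trade-off.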